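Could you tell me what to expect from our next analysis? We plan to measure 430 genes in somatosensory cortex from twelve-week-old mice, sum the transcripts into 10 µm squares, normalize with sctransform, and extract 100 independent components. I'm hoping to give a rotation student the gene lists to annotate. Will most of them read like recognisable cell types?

Each row of your matrix will contain very little, and the method builds its lists from what changes together across rows. With scant counts, real associations can become too faint to hold a list together.

Your squares will mostly catch slivers of cells, which is probably why this setup fragments signatures. Expect roughly a quarter of the lists to contain one gene, and many others just two or three. Your student could mistake these for rare populations.

Widen the squares to about 40 µm, where even dispersed cells such as microglia come out with several markers. Confirm the choice by trying widths from 10 to 90 µm and tallying, per component, the genes whose standardized loadings have an absolute value of at least 3. Hand over lists from a width safely larger than the one at which single-gene components surge.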